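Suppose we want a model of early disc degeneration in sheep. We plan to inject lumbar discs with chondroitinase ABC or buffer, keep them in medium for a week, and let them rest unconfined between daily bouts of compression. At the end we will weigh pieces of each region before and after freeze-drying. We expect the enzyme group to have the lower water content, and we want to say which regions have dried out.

Ask yourselves what that lower number would tell you. Two groups can separate because one loses water or because the other gains it, and final weights alone cannot distinguish these.

There is a precedent in cattle. In cultured bovine tail discs, the outer annulus of buffer controls can swell while that of papain-treated discs remains close to fresh. Laboratories get differing results on this, and we have changed both species and enzyme, so for us it is a reason to check. Begin with about five sheep, comparing fresh discs with cultured buffer controls, and size the main experiment from that pilot.

Then randomly reserve one disc per sheep for dissection on day 0, with no injection or loading. Sample the outer annulus, inner annulus and nucleus separately, and calculate percent water as 100 × (wet − dry)/wet. Report each treated region against both fresh and buffer discs, accounting for animal.

We will say that a region has dried out only if it ends up below its day 0 value.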